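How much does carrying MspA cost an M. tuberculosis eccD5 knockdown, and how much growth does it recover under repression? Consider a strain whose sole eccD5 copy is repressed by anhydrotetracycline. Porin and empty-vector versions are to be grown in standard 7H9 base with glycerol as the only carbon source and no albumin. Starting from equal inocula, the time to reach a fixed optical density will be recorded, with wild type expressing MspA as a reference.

1. Start with what sets the measured time. A culture with starting density N0, lag L and exponential rate r reaches density N at about T = L + ln(N/N0)/r. Anything that extends the lag or lowers the rate raises T.

2. Define the apparent cost as C = T(porin knockdown) − T(vector knockdown), both unrepressed. This includes every disadvantage of the porin strain in the chosen medium.

3. Account for the medium. Ordinary 7H9 zinc inhibits this porin strain relative to its vector control, even with no copper or iron added. Copper alone also inhibits it, and iron does not. Thus C = P + M, where M is the extra delay due to the added metals and P is any remaining cost. Curves from standard base give only the sum. Metal inhibition likewise makes rescue under repression look partial.

4. Ask whether the reference can supply M. Wild type with MspA grows normally in standard base, so subtracting its response leaves M in the estimate.

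5. Remove M experimentally. Since either metal suffices to inhibit growth, omitting copper alone probably leaves M above zero. Make the base without its 1 mg/L ZnSO4·7H2O and 1 mg/L CuSO4·5H2O. The default recipe also omits the 40 mg/L ferric ammonium citrate, sodium citrate and albumin-dextrose, and contains 0.5% glycerol and 0.01% tyloxapol. With antibiotics matched, C now estimates the porin's cost in this medium.

6. Reset the benchmark. Wild type grows more slowly and to a lower density here, so choose N within its exponential range in this recipe.

7. Add arms with 100 ng/mL anhydrotetracycline. Repression still inhibits the vector knockdown, while the porin strain grows about as well as wild type. The rescue shortfall, S = T(repressed porin knockdown) − T(wild type), should therefore be small.

Estimate both C and S from cultures grown side by side in the self-made medium.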